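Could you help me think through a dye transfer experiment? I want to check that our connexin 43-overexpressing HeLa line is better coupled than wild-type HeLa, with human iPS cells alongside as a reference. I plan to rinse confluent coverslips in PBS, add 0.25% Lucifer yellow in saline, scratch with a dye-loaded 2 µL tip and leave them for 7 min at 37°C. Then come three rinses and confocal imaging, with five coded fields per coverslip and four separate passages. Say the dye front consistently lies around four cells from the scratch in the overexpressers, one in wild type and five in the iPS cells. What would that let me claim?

I start from what the dye can do. Lucifer yellow is charged and barely crosses intact membranes, but it is small enough to pass through connexin 43 channels. Wild-type HeLa cells are very poorly coupled, so a single labelled row is what I'd expect from the wounded cells alone.

Could the extra rows reflect wider damage or nonspecific uptake? For that to explain the result, the same tip would have to injure about three more rows in the overexpressers than in their parent line, consistently over four passages. A sheet that peels back might do that locally, but lifting would be visible, and the wild type already shows how little this procedure loads by itself. Endocytosis over seven minutes should give faint puncta, while uptake through hemichannels should label cells across the coverslip. Neither readily produces a front fading away from the scratch. Adding a 10 kDa rhodamine dextran would mark the wounded cells directly, but I don't think the comparison depends on it.

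I also wonder whether counting rows treats the cell types equally. The two HeLa lines should be similar in size and packing, and no plausible difference would turn one row into four. The iPS cells are smaller, pack differently and express other connexins too, which could easily account for a difference of one row. That limits how finely I'd rank them, but they still work as a positive reference.

So I'd run it as planned. With those results, you could claim that the connexin 43-overexpressing line has clearly greater gap junctional dye coupling than wild-type HeLa, with dye travelling about three cells beyond the loaded edge against essentially none, and that its spread is broadly comparable to that in iPS cells. I'd report the row counts as they are, without translating them into a fourfold increase in junctional conductance.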